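Dear student,

It is easy to declare a redesigned plant immune receptor a failure when it still pulls down its old target. Yet the swap of its recognition domain may have worked perfectly. The rest of the receptor supports that association, which persists even with the domain deleted.

You could likewise dismiss the sorting factor AP-1, because cargo leaves the Golgi on time without it. Microtubule-dependent tubules carry the traffic instead, and the delay emerges when they are disabled. Neither assay tells you which of two mechanisms produced its signal.

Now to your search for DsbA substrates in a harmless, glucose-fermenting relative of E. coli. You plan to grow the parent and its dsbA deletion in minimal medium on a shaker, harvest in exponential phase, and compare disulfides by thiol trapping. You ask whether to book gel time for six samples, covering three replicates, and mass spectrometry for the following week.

Your disulfide label is as silent about origins as that pull-down band or emptying Golgi. DsbA is the part removed, and air probably offers the alternative. In E. coli, aerated mutants oxidize some substrates anyway, so even matched cultures understate dependence. For your species this is only a suspicion, but you could send away an incomplete set of spots.

There is no second domain to delete here, so restrict the oxygen. First reserve a week to measure growth in completely filled, sealed 15 mL screw-cap tubes. Then book twelve samples: both strains, sealed and shaken, in triplicate. Inoculate thinly, harvest before growth levels off, and quench in ice-cold TCA, 10% final, immediately on opening. If masking occurs, the gap between strains should widen in the tubes, so choose spots for mass spectrometry only after seeing both comparisons.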